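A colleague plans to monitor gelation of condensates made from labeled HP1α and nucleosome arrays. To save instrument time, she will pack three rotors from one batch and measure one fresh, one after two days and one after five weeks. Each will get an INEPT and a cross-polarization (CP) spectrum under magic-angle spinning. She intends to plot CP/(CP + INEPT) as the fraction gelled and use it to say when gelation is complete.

Most people would reach for that ratio, expecting mobile signal to turn into rigid signal. However, uncalibrated intensities are not amounts, and they need not trade off. In FUS fragment droplets, INEPT intensifies over weeks and can go on climbing after CP plateaus. Her ratio would then fall, as though the solid were melting. Reports from different labs disagree, and whether HP1α does this is something she must test.

The essential change is to plot and fit each integral by itself, without fixing initial CP at zero. She should also measure the same rotor at all three ages, so that packing differences cannot pass for aging. Matched settings, an intensity standard, rotor weights and repeat measurements of session error will show whether any increase is real.

If INEPT does not increase, she can fit the observed trend. If it does, she should compare the final contents with a frozen starting aliquot on a peptide-resolving gel, since cleavage might supply mobile fragments. Intact protein and steady weight justify reporting an aging effect of unknown cause.

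I recommend proceeding with two curves in place of the ratio.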